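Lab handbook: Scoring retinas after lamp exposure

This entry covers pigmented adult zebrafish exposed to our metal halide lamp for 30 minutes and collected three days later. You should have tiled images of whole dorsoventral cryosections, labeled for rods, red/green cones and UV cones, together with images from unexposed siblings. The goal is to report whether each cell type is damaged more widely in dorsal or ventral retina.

1. Trace the retina between its margins and divide it at half that length. The optic nerve sits ventrally, so dividing there can make a mostly ventral rod lesion appear dorsal.
2. Mark each subtype's lesion borders separately, because their distributions differ. Rod loss fades gradually, so require at least 50% signal reduction against matching sibling positions.
3. Measure the lesion length on each side of the midpoint, because this assigns central damage to its proper half.
4. Report each length as a percentage of the half-arc, so that differently sized eyes are comparable.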